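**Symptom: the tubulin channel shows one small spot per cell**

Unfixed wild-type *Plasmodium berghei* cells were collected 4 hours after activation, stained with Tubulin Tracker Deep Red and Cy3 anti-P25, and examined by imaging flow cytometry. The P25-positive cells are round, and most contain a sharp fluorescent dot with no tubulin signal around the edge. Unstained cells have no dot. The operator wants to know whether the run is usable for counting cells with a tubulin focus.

**Assessment:** The run is usable, and this is the expected appearance.

Missing peripheral signal can be an artifact in intact ookinetes at about 24 hours. Those cells possess a microtubule array but seem to admit very little dye, and a short lysophosphatidylcholine treatment reveals it in some of them. This sample was taken at 4 hours, when females and zygotes stain directly and the full array has yet to form. The dot itself shows that dye got in. No permeabilization is needed.

**Action:** Analyze the present file from step 5, and prepare replicates in the ordinary way.

1. Make up PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
2. Collect the cells at 4 hours and suspend them evenly in this buffer.
3. Add Tubulin Tracker at 1:2000 together with the Cy3 anti-P25 antibody, and leave for 45 minutes at room temperature.
4. Change to calcium- and magnesium-free Dulbecco's PBS, strain through 40 µm mesh, and run the sample.
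5. Identify P25-positive events, then use circularity and aspect ratio to define the round population without reference to tubulin.
6. Set the spot threshold against unstained cells, and report the percentage of gated cells containing a focus.

**Interpretation:** Describe the population as females or zygotes, because neither P25 nor a round outline proves fertilization. Report the pattern without converting spot brightness into an amount of polymer.

**Routine check:** Knowledge of which stages take up this probe is qualitative, and findings vary from lab to lab. Inspect a gallery from each run to confirm that the foci are intracellular and clearly above background, and use fixed-cell immunofluorescence if an unexpected pattern needs confirmation.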